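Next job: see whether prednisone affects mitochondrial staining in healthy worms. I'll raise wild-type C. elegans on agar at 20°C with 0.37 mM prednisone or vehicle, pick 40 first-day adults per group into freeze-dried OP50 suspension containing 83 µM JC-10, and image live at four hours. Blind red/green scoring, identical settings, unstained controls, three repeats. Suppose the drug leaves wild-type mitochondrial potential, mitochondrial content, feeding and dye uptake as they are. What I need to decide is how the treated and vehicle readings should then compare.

The JC-10 ratio compares red aggregates, favoured by accumulation in polarised mitochondria, with green monomer. With potential, mitochondrial content, feeding and uptake unchanged, a difference would require prednisone to alter the optics or the worms' response to handling.

Prednisone absorbs in the ultraviolet and has no appreciable visible fluorescence. Picking transfers very little of it into the staining suspension, leaving far too little to plausibly disrupt aggregation of 83 µM dye. Its solvent is matched by the vehicle group. The freeze-dried bacteria can bind dye and carry it into the gut, while tube walls can adsorb some, but both groups experience the same losses and eat equally. Gut granules add autofluorescence, which the unstained controls measure. These backgrounds could compress a real difference, but would not readily create one.

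Potential could also fall during staining or mounting, allowing dye to leave the mitochondria. Four hours in liquid, the dye and its solvent, coverslip hypoxia, illumination and any immobilising agent can each contribute, and azide in particular should be avoided because it inhibits respiration. To separate the groups, however, these stresses would have to affect treated worms substantially differently. Both groups are healthy wild types handled alike, and nothing given suggests such a sensitivity.

Treated and vehicle worms should therefore give the same red/green ratio within experimental scatter, with treated divided by vehicle close to one and similar intensities in each channel. Shared handling may shift the absolute values, but the comparison stands as planned.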